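Copying and capture both favour some sequences over others, so something plainly present in a sample can be missing from the readout.

When transposon insertions in plants are located by PCR and sequencing, one end of an insertion may give abundant reads and the other none. Local sequence probably affects amplification and alignment. Demanding both ends throws away real insertions, even at great depth.

When RNA switches are selected by pairing a library with an anchored strand, molecules that hide the pairing region in their own fold are rinsed off. The strongest switch can be among them, and a separate selection on immobilised ligand can retain it. Each method mistakes poor recovery for scarcity.

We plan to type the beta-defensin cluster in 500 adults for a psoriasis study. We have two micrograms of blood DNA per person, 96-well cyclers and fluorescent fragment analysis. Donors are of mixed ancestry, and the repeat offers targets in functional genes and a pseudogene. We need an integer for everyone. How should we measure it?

A lone paralog ratio test would make one primer pair the gatekeeper, as the anchored strand is for RNA. A copy with a primer-site variant can vanish like the unseen transposon end, giving a reproducible integer that is one too low. Pseudogenes are especially vulnerable. Unlike an insertion, however, a count can't be established by any one positive signal, so we compare complete measurements.

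1. Run three ratio tests with non-overlapping primer sites and different reference loci, favouring functional genes, or use multiplex ligation-dependent probe amplification.
2. Include every sample, however well it clusters.
3. Tabulate signed differences between assays before averaging.
4. Where one assay reads consistently one lower, amplify from outside its primer sites, then clone and sequence to find the variant.
5. Enter unconfirmed calls as assay-specific estimates, such as "3 detected, 4 not excluded". Never raise one without evidence.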